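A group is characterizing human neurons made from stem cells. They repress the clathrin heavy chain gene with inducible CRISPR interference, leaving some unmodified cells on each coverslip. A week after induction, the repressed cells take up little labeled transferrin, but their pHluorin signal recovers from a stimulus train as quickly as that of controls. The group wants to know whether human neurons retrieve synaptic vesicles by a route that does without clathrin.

Two processes that use the same protein can fail at very different amounts of it. The right test follows from that fact.

Let c be the fraction of clathrin remaining. Repression cuts synthesis, so c drifts downward as existing protein is lost. Write transferrin uptake as T(c) and retrieval as R(c). If T falls below a level a, and R falls below a lower level b, then any culture with b < c < a has poor uptake and normal retrieval. A clathrin-independent route would give the same observation. Failed uptake establishes only that c is below a.

The gap can be wide. In mouse hippocampal neurons, expect uptake to be largely lost with a quarter of clathrin left, while retrieval stays nearly normal until less remains and collapses at about an eighth, even at body temperature. To separate the explanations, you must therefore lower c further and measure it.

1. Extend repression to about 90% loss or more. Sample daily once loss nears 70%, since R can drop steeply.
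2. At each time, calculate c = (staining in repressed cells − background)/(staining in unmodified neighbors − background). Let c set the endpoint.
3. Measure uptake and retrieval at those same times. Normalize traces as (F − baseline)/(peak − baseline), because response size can shrink. Take R as the initial decay slope in percent per second, which remains usable for flat traces.
4. Plot T and R, relative to control, against c. If R never falls, claim tolerance only down to your lowest c.
5. If R falls, check that wild-type clathrin rescues it, that other endocytic proteins are unchanged, and that external acid quenches the lingering signal.

The mouse thresholds rest on somatic staining in one preparation, and findings differ between labs. Use your own plot to locate them in human cells.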